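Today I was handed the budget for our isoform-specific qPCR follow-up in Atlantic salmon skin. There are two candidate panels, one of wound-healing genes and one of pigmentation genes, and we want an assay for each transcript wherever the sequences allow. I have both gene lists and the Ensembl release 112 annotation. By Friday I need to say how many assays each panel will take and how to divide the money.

Normally I'd multiply each panel's gene number by its mean transcript count, but that assumes every count is exact. This annotation never goes past ten per gene. If that is an imposed limit, which is suspected but unverified, I would underfund the panel with more transcripts left out, probably the more complex one.

I'll start by tallying transcripts per gene genome-wide, before any filtering, to see the cutoff for myself. Then I'll split both panels by the same rule. Genes with one to nine get an ordinary total and mean, labelled as covering only that range. Genes with ten get their own budget line, "ten assays or more each", alongside the fraction of the panel they represent.

The possible shortfall is the number of genes on that line times their average number of omitted transcripts. I can't get the second figure from this file, so any contingency must be marked as an assumption. I'll look those genes up in RefSeq and any available skin long reads before we order. Even the lower counts only tell me what is annotated, so Friday's split will be provisional.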